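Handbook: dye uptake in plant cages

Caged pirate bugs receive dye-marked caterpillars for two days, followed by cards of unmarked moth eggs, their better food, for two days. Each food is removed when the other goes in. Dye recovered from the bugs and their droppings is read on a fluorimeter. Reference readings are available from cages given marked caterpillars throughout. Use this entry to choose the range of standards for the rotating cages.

1. Plan for about 15% of reference intake. The schedule suggests half, but egg-fed bugs largely wait for the next card, taking only about a third as many caterpillars in between.
2. Count caterpillars eaten over several cycles, correcting with bug-free cages, because that ratio has limited support.
3. Divide consumption per caterpillar period by reference consumption, then multiply by 0.5, the share of time on caterpillars. This approximates relative dye intake if prey are drained equally.
4. Extend the standards well below that level, so that weak samples remain measurable.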